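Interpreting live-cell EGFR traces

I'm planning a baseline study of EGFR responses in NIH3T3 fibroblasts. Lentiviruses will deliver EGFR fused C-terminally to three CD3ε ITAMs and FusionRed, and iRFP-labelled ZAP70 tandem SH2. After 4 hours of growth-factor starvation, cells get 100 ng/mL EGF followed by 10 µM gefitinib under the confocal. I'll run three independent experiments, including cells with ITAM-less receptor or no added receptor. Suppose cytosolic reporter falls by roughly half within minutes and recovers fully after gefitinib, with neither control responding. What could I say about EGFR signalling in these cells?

Let's ask what each addition does besides its job. The ITAMs, FusionRed and bound reporter add bulk to the tail, so could they disrupt the receptor? They sit beyond a long, flexible region, leaving the kinase dimer interface and native docking sites intact. EGFR generally tolerates C-terminal fusions, and ZAP70's tandem SH2 prefers paired ITAM phosphotyrosines, so competition with native adaptors should be small. Serious interference would fit poorly with a rapid, strong response.

The reporter could also shield ITAMs from phosphatases. That may slow recovery somewhat, but full reversal shows that binding remains dynamic.

Could illumination, solvent or liquid addition mimic clearance? Bleaching would not reverse with gefitinib, and handling artefacts should also appear in our controls. Gefitinib at 10 µM can affect other kinases, but EGF dependence and the need for tagged receptor make EGFR the obvious target.

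We could therefore say that EGF activates the introduced EGFR within minutes, that the reporter reads this through the ITAMs, and that maintaining the signal requires continuing kinase activity against ongoing dephosphorylation. The halving measures reporter redistribution, so it does not give the fraction of receptors activated, and claims about ERK or native receptor levels would need their own measurements.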